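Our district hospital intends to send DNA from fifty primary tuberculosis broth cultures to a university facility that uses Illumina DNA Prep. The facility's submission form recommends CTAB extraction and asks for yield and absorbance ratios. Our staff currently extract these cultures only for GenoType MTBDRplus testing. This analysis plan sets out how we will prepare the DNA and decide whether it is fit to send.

MTBDRplus testing means that staff probably already use GenoLyse, which can supply sequencing DNA comparable to CTAB despite its denaturing alkali. Following the form unquestioningly would add hours of work.

Washed, DNase-treated, heat-inactivated cells will undergo kit lysis with ten minutes at 95°C, then ten minutes at 21,000 × g. Each 190 µL portion of supernatant will receive 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. After an hour at −20°C, we will centrifuge for ten minutes at 4°C, wash with 70% ethanol and dry. The DNA, dissolved in 20 µL of water, will be cleaned with AMPure XP beads at 1:1.

Our submission screen will be amplification of about 600 bp of mycobacterial DNA. The form's measurements can mislead, because low A260/230 extracts often sequence well, while high-yield Xpert buffer extracts fail.

Failure rates for this route are unknown. The first shipment will therefore pair both extractions from several heavy and light cultures, and library concentration, fragment length, mapping and depth will decide whether we continue.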